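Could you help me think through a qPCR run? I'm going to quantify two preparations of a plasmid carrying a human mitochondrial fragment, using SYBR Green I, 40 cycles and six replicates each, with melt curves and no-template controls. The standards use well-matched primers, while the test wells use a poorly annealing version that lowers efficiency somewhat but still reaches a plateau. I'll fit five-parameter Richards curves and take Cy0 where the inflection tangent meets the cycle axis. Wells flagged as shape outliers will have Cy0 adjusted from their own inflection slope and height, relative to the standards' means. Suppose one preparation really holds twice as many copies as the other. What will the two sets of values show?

I first ask what separates the test wells from the standards besides copy number, and it is the primer. Lower efficiency delays and flattens the curves. Cy0 absorbs part of that because a shallower tangent meets the axis earlier, and the adjustment addresses the remainder. Any delay that leaves no trace in curve shape would survive and lower the absolute estimates, but both preparations share it.

Does the efficiency error cancel in their ratio too? It does not quite cancel. At an illustrative 1.85-fold gain per cycle, a twofold difference spans 1.13 cycles, which perfectly efficient standards would read as 2.2-fold. That is a modest error even before adjustment.

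I also wonder whether using each well's own slope and height adds scatter. Curves that reach a plateau constrain both well, probably to roughly a few percent. Noise would have to approach a cycle per well to obscure this difference with six replicates, and I would expect roughly a few tenths at most.

So I expect two reasonably tight, clearly separated sets, with the richer preparation about one cycle earlier and estimated at close to twice the copies. That ratio will be more secure than either absolute copy number.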